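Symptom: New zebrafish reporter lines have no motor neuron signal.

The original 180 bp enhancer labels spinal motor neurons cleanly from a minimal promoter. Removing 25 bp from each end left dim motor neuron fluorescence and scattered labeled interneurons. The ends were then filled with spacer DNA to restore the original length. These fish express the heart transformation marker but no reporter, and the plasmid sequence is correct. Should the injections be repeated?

The labeled interneurons are the clue. Trimming changed the pattern, so the short fragment was never shown to work like the intact enhancer. Deletion and substitution create different spacing and junctions, and a core that is active alone can be silent between replaced flanks. Reinjecting may simply reproduce a real result.

First confirm the silence in several independent, marker-positive lines beside the shortest fully specific construct. Then, most importantly, compare deletion with equal-length replacement for each end and for both. Add an unrelated second spacer and intermediate native truncations, which may be silent even though the core works. If replacing either end alone abolishes expression, a chance repressor site in the spacer becomes less plausible.

Score motor neurons and other cells separately throughout. Reverse the core to check orientation dependence, split and block-mutate it to find opposing activities, and retest useful mutations in the specific construct.

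Report requirements only for the constructs examined. Evidence on the frequency and mechanism of this behavior is thin, and the endogenous locus would need its own test.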